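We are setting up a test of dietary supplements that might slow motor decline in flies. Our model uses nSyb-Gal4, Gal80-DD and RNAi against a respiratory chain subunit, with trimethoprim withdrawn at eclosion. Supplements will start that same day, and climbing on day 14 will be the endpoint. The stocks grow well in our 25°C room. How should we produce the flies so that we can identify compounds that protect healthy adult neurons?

Most people would expand the crosses on trimethoprim in that room and accept a good adult yield as proof of repression. Unfortunately, considerable Gal4 activity persists at 25°C. Your supplements could be given to flies whose neurons are already damaged, making a useful preventive compound look ineffective.

Produce model and control-RNAi flies on 1 mM trimethoprim at 18°C, budgeting about three weeks. At eclosion, transfer them to 25°C and trimethoprim-free food containing supplement or vehicle.

Qualify every batch by its day-1 climbing, with a minimum of five vials of 10–15 males per genotype. Proceed only if the model matches controls, then retest weekly. Before screening, examine neuronal mitochondria in larvae under all four combinations of temperature and drug, and in young and older adults. This can expose leak that a reporter misses. Use reporter staining on days 1 and 7 to confirm induction.

The evidence for this regimen is limited, and subtle early damage can remain. Remember also that antibiotic rearing could alter responses to supplements processed by gut bacteria.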